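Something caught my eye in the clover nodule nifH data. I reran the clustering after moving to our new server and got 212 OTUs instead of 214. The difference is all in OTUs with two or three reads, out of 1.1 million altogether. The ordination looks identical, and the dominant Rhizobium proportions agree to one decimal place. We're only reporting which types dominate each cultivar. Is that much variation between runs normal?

Yes, that is normal, and it doesn't affect your conclusions. Two OTUs of two or three reads each amount to about six reads in 1.1 million, while the ordination and dominant Rhizobium proportions have reproduced.

Most OTU clustering is greedy, so a sequence near the similarity cutoff can join an existing cluster or start its own depending on what was processed first. Rare sequences often tie in abundance, and a different input order, software version or thread count on the new server can break those ties differently. You don't need to track down which it was.

Go ahead with the cultivar comparison, using one run for all the figures and numbers. I'd take the new server's output, since that is the one you can readily regenerate. Save these alongside it:

- Keep the OTU table and representative sequences together, because OTU numbering can change between runs even when the clusters barely do.
- Record the software versions, commands, clustering threshold and any random seed for your methods section.

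If you plan to quote a total OTU count, give the one from that run. There's no need to add a filter or rerun anything to make the two totals match.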